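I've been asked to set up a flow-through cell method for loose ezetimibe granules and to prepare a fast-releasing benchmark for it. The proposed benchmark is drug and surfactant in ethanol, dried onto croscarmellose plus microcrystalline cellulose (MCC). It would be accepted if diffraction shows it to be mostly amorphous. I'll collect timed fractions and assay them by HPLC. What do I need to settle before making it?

Mostly amorphous drug can still leave a powder slowly, even when its solubility is high. So I can't accept a benchmark on diffraction alone.

With these ingredients, my biggest decision is when the MCC goes in. Present during drying, it pulls release below that of a dry blend. Added afterwards, it allows about double the early release of the jointly dried material. My leading suspect is a cellulose matrix holding on to the drug, though a little extra crystallinity or slower granule breakup could play a part.

I'll put the solution onto croscarmellose by itself, dry at 40 °C for 24 hours, sieve, and finish with ten parts dry MCC per part of drug.

I also want to see the ranking in my own cells, since labs using other drugs can find that drying with MCC helps. I'll run both routes, matched for composition and sieve fraction, against a dry blend, with three cells each. After summing the fractions to 10 and 45 minutes, I'll make the MCC-last powder my benchmark unless a simpler one matches it.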